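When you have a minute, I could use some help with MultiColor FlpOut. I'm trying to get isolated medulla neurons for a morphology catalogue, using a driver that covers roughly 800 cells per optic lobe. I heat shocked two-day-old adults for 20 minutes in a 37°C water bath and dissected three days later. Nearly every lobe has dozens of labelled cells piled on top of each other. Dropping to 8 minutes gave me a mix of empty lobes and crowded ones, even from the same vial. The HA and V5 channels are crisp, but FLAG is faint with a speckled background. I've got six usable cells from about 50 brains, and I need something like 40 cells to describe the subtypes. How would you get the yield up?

Your best bet is a short, more uniform heat shock. At 8 minutes, much of the time goes on warming the vial, so flies in different spots get different doses. Leaky Flp may also contribute to the crowded lobes.

1. Check for leak by dissecting about ten unshocked siblings. If they have labelled cells, rear at 18°C and keep the flies young. If that labelling is already sparse, you can simply use it.

2. Even out the heating. Put about ten flies in an empty, thin-walled tube, push the plug down so they all sit below the waterline, and return them to food straight afterwards. Try 4, 6, 8 and 10 minutes at 37°C with eight to ten brains each, keeping your three-day wait. Aim for roughly three to eight cells per lobe, and accept some empty ones.

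3. If no duration works, switch to an R57C10-Flp version of MCFO, which needs no heat shock. The weaker FlpL stocks suit broad drivers. Labelling accumulates with age, so compare a few ages, starting at one or two days.

4. Treat FLAG as a staining problem, since the other tags look good. Rat anti-FLAG (clone L5) at about 1:200 for two nights at 4°C is a good starting point. Spin both antibodies hard for ten minutes to remove aggregates, and use a cross-adsorbed secondary. Speckles that persist without the primary point to the secondary. HA and V5 are enough to carry on with meanwhile.

Screen at 20x and save the 63x stacks for promising cells, including a neuropil counterstain such as nc82 so you can assign layers. Revisit your crowded lobes too, because a cell with a unique colour can often be traced through its neighbours.

At one usable cell per brain, you'd need about 35 more brains. Rare subtypes may take more, so keep going until new shapes stop appearing, or use a narrower split-GAL4 for those.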